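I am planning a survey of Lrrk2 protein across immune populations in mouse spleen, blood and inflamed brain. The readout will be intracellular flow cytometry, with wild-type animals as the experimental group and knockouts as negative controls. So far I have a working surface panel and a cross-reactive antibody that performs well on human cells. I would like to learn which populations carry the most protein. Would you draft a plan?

The most important revision is to your experimental group. Use BAC transgenics expressing extra wild-type mouse Lrrk2 under its native promoter (JAX 012466). Ordinary mouse macrophages have approximately 20 percent of the human amount in culture, so your present groups could be indistinguishable whichever clone you choose. The transgene roughly closes that gap.

First, compare transgenic, nontransgenic littermate and knockout spleens. Surface stain, fix, permeabilize and titrate Alexa Fluor 647-conjugated c41-2 for the widest transgenic-to-knockout separation among live CD45-positive, CD11b-positive cells. Published support is sparse, which makes this pilot essential. Littermates that overlap knockouts while transgenics stand clear are below detection, although they may still contain protein. Transgenics that also overlap call for troubleshooting.

Next, run all three tissues with knockouts in parallel. In brain, exclude neutrophils and analyze microglia separately from Ly6C-positive and Ly6C-negative infiltrates. Rank populations by transgenic median fluorescence minus the corresponding knockout median.

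Finally, describe the ranking as coming from overexpressing animals, whose cells may behave differently. Any claim about native amounts should rest on immunoblots of sorted populations.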